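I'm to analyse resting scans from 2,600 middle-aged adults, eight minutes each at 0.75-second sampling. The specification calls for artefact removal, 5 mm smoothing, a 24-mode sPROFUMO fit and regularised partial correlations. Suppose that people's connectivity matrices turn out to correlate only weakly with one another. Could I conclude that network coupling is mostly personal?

The number of signals is being decided beforehand, while the links among them are left to the data. A fit denied the structure it needs will misuse whatever freedom it has. I'm reminded of animal-tracking models that assume bell-shaped variation: unable to accommodate a stray frame, they report a change of behaviour that never happened.

My restriction is one time course per broad network, and my phantom events would be edges. If differently timed subcomponents get blended, each person could acquire a different set of false links. I'd be overstating individuality, so the conclusion wouldn't follow.

That mechanism is only probable, but the pattern in large cohorts is known: at 100–150 modes, sPROFUMO retains broad networks, adds overlapping subcomponents, and gives sparser, far more similar matrices, even from brief scans. I'll run 100 and 150 too. First I'll count the real modes at group and subject level, since classic PROFUMO can dwindle to about 40 and the newer version is no guarantee. Then I'll recompute similarity, keeping both broad and added modes, and repeat without the group prior in case shrinkage is supplying the agreement.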